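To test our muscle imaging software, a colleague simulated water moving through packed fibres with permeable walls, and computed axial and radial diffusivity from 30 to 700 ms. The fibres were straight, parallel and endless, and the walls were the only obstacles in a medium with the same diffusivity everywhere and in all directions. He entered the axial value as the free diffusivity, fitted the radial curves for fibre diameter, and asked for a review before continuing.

A hasty correction of his axial value by a factor of 0.9 would set the free diffusivity, D0, too low and inflate his diameters. That correction belongs to real muscle, where D0 fitted from radial curves tends to fall below axial diffusivity. There, using the axial value probably makes fibres seem too narrow and too permeable, so D0 is calibrated from free fits to regional averages.

In his simulation, however, water moving along the fibres meets nothing, and the medium has no preferred direction. Axial diffusivity therefore equals D0 by construction, apart from sampling noise. His choice is right, and no calibration is needed.

He should keep D0 at the axial value and fit the random permeable barrier model for the time scale τ and membrane density ζ. Diameter then follows as 2√(D0·τ)/ζ, and permeability as √(D0/(4τ)). Since he built the fibres himself, he can compare both results directly with the values he put in, as in any software test. The work can go ahead as planned.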